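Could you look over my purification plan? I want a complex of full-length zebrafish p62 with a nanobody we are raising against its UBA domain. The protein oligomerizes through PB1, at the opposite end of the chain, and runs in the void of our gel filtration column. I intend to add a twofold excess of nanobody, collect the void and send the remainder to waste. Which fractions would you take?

Take all of them. One ubiquitin-competitive UBA nanobody breaks up human p62 oligomers despite binding far from PB1, making the protein elute late. That is a risk for your zebrafish pair, and you could pour the complex away.

Run p62 with and without nanobody, alongside nanobody alone and an assembly-defective PB1 mutant. Put the fractions on gels and exclude precipitation and proteolysis. Intact p62 shifting toward the mutant indicates disruption, while nanobody-bound p62 in the void means large assemblies survive. Pool only after the gels show where both proteins are.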